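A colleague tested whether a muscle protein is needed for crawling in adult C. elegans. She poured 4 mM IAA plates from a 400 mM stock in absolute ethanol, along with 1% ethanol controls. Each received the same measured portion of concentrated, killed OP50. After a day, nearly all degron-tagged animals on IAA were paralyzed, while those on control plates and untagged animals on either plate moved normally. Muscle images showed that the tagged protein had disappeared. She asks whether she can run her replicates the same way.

Keep the protocol and run the replicates. High auxin doses raise a nutritional concern when bacteria must grow on the treated agar. Under those conditions, IAA or NAA from ethanol can yield less food than water-dissolved K-NAA. Her bacteria were killed and dispensed in equal portions, so there is no lawn growth to suppress.

1. Stay with IAA. It and K-NAA can differ in the phenotypes they produce, which makes testing both especially valuable when little or nothing happens. She has an unmistakable, controlled effect, and K-NAA is not generally the better reagent.

2. Pour as before, using 10 mL of stock per liter of agar cooled to about 50°C. A new project would start at 1 mM, but replicates should repeat the original dose.

3. Retain the current vehicle plates. Multiplying the stock's ethanol content by the dilution gives 100% × 4 mM ÷ 400 mM, or 1%, exactly what she used. She need only recalculate if the stock or dose changes.

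4. Continue dispensing one killed suspension across all plates, with enough to last through scoring. Comparing bacterial growth among auxin preparations would tell her nothing about this food.

5. Include tagged and untagged worms on both plate types each time. Normal movement in the untagged group shows that the treatment alone does not account for paralysis.

6. Put numbers on the protein loss in the usual way. Subtract background from muscle fluorescence and divide by the untreated mean, leaving out the autofluorescent gut. Images at 0, 30, 60 and 120 minutes will show its speed, and untreated animals with and without TIR1 will show any loss that precedes auxin.

If the replicates agree, she can conclude that depleting this protein impairs crawling.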